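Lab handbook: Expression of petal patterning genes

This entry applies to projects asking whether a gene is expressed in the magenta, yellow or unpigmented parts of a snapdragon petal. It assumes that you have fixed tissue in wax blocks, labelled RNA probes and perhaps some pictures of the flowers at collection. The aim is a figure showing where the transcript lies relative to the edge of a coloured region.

Snapdragon pigments can remain visible in embedded tissue until dewaxing and hybridization remove them.

1. Inspect an unstained section under brightfield, because evidence for retention is qualitative and protocols differ.
2. If colour shows, photograph all sections with the wax still on, because whole-flower pictures map poorly onto shrunken slices.
3. Review the images before dewaxing, since lost colour cannot be recovered.
4. Hybridize and reimage the same fields, so that both patterns come from identical cells.
5. Overlay by veins and cell outlines, since using the colour edge would bias the comparison.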